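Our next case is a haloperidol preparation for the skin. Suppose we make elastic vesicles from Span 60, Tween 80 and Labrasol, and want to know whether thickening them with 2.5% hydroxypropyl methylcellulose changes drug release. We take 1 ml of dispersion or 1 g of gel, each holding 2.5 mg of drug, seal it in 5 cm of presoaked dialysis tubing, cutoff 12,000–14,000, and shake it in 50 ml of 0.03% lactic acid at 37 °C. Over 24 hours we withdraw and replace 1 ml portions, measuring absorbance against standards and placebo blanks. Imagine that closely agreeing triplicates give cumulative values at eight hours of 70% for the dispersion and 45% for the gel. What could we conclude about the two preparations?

We first notice that haloperidol is barely soluble in water, so we ask whether the bath could be limiting release. Complete release would give only 0.05 mg/ml, or about 0.13 mM, against roughly 4 mM lactic acid, which is ample to keep this base dissolved as its salt. The tubing adds some resistance of its own, but both preparations face the same tubing, and it clearly lets at least 70% through in eight hours. We can therefore conclude that thickening slows release in this test, with the gel delivering about 1.1 mg by eight hours against 1.75 mg for the dispersion, as we would expect from slower transport through a viscous polymer network.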